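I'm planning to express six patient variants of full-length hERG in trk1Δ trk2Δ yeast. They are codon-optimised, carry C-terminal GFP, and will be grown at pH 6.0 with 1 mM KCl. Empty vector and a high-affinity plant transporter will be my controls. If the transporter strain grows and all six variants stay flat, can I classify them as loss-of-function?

Not on that evidence. Your positive control shows that the test is passable by a strong performer, but your question concerns a different protein. Each system has its own minimum input, beneath which intact and broken look identical. Filaments chosen to make a rat withdraw its paw, for example, are often too light to get a response from its chin during feeding, even though the chin feels touch.

The transporter is your paw, and hERG may be your chin. Six flat curves could therefore lead you to label healthy alleles defective.

Even unmutated hERG can fail at 1 mM KCl while rescuing at roughly 5–10 mM. The likely, untested reason is that yeast's very negative membrane potential keeps it mostly closed. Experience elsewhere is mixed, so establish the window yourself.

Add unmutated hERG, and run it beside empty vector at 0, 1, 2, 5, 7.5, 10, 15, 20, 30 and 100 mM. Select just below where empty vector takes off, and include a known inactive allele. Treat a flat variant as evidence of impairment only if unmutated hERG grows in that same medium and the variant grows normally at 100 mM.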